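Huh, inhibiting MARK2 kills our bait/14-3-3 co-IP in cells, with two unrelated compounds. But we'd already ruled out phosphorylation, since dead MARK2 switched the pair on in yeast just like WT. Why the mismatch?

The yeast result didn't rule out phosphorylation, and two unrelated inhibitors make it likely that it matters in cells.

My first suspect is bridging: MARK2 itself binds 14-3-3, so overexpressed kinase could link prey to bait and drive the reporter, masking any effect of phosphorylation. Alternatively, your mutant retains enough activity to saturate the reporter, or helps a yeast kinase phosphorylate the bait.

In mammalian cells, check whether WT raises both bait phosphorylation and 14-3-3 binding above equally expressed dead MARK2 and empty vector.

Treat cell lysate with lambda phosphatase, with and without phosphatase inhibitors, before the co-IP. Then test a phosphosite Ala bait in both systems. Losing the co-IP while retaining yeast growth suggests bridging. If both disappear, compare WT and a Lys/Asp double mutant across a 3-AT series to check for residual activity.

MARK inhibitors often hit related kinases, so confirm with MARK2 knockdown and WT versus dead rescue.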